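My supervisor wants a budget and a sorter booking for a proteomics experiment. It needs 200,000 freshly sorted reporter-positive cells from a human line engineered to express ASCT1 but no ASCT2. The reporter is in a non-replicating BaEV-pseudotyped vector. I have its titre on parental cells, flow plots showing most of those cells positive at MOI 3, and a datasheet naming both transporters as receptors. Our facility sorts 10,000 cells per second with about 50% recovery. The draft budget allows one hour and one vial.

Every cost depends on the positive fraction in the engineered line, and I do not have that number. The parental plots mostly show entry through ASCT2. Human ASCT1 supports strong fusion but can give a thousandfold lower effective titre, so padding the draft would not save it. The evidence comes from few clones, which makes a pilot essential.

1. I will ask whether BaEV itself matters. If we only need the reporter delivered, I will budget for a VSV-G vector.

2. If BaEV must stay, I will test several doses on the exact clone, parental cells and a knockout lacking both transporters. Any spinoculation must be applied to all three, because it can lift background to around one in a thousand. I will acquire enough events for about 100 positives in the target samples.

3. I will subtract the knockout background to obtain f, then calculate relative efficiency as r = −ln(1 − f)/MOI. For other doses I will use f = 1 − exp(−r × MOI), staying within the range tested.

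4. I will calculate the sorting input as yield/(f × recovery). Supposing f were 0.001 at MOI 3, I would need 200,000/(0.001 × 0.5), or 400 million cells.

5. I will turn that into costs. At our sorting speed, it would take about 11 hours. The vector required is the MOI times the number of cells exposed, so exposing all 400 million would consume 1.2 billion nominal transducing units. Growth before sorting would reduce the vector bill but leave the sorting time unchanged.

6. If this is unaffordable, I will propose another labelling method, or sorting a few cells and expanding them if the experiment allows. After expansion I will recheck receptor expression, since rare positives may be atypical and could distort the proteomics.

I will hold the booking until the pilot gives me f.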